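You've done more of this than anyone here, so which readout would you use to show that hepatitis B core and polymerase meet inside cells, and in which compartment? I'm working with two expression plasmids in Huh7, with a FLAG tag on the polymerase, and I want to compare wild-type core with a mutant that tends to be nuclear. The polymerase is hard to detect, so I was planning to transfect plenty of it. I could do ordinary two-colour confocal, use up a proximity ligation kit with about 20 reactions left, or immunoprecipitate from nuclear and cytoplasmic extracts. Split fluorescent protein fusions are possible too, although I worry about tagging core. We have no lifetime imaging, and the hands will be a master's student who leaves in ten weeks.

I'd use proximity ligation, backed by ordinary confocal. It shows where the proteins are close, amplifies a scarce signal, needs no tag on core and fits ten weeks. It reports proximity within roughly 40 nm, so it won't prove binding.

I wouldn't transfect plenty of polymerase, though. Excess tends to hold core in the cytoplasm, so your mutant could look more like wild type and you could name the wrong compartment. It can also aggregate and produce chance proximity. Start with polymerase plasmid below a fifth of the core plasmid's mass, a rough guide to check with your construct. Check too that a construct supplies RNA carrying epsilon, since polymerase packaging depends on it.

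1. In weeks 1 to 3, optimise by ordinary staining, using mouse anti-FLAG and rabbit anti-core if those match your probes. Try 0, 15, 30 and 60 ng polymerase plasmid per 24-well coverslip with 440 ng core plasmid, made up to 500 ng with empty vector. Fix at 48 hours in 4% formaldehyde, permeabilise with 0.2% Triton, and choose the lowest detectable dose, checking that the mutant stays about as nuclear as without polymerase. Run wild type alongside, since it can be partly nuclear itself, and use the same dose for both.

2. In week 4, spend four reactions on a pilot: wild type with polymerase, each alone, and core with an unrelated FLAG protein. A hydrophobic pen ring keeps volumes small.

3. In weeks 5 to 8, run three independent transfections with five reactions each: both cores with polymerase, both with the FLAG control, and polymerase alone. That leaves one spare. Counterstain for core afterwards to identify transfected cells.

4. Use the remaining time to count nuclear and cytoplasmic dots in confocal stacks, blind, in 30 to 50 cells per condition at matched core intensity. Stacks stop dots above the nucleus being scored as inside it.

Packaged polymerase is hidden from antibodies, so few dots could mean efficient encapsidation, and the mutant's dots may simply follow its abundance, hence the FLAG control.

If the pilot fails, switch to FLAG immunoprecipitation from fractions, using more cells at the same plasmid ratio and blotting for core, lamin and GAPDH. It is better evidence of a complex, although leakage blurs the compartments. Confocal alone shows only shared territory, and I'd skip split fluorescent proteins, which trap chance encounters and may disturb assembly.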